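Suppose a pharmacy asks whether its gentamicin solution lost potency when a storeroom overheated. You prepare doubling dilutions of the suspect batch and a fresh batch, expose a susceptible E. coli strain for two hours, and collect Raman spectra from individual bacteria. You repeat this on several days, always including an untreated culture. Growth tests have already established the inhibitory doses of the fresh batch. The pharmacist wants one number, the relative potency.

Bacteria sharing a tube need not respond alike. Around the minimum inhibitory concentration, or MIC, gentamicin can raise nucleic-acid bands and lower protein bands in some cells, reverse that pattern in others, and leave the remainder looking normal. Average them, and an effective dose may seem inactive. A linear classifier has trouble too, since the normal cells lie between the responders. Your potency figure is a ratio of two MICs, so misplacing either one corrupts it.

Keep the cells separate, then. Subtract that day's untreated mean from each corrected, normalised spectrum. Using the fresh batch, teach a support vector machine with a radial kernel to distinguish untreated cells from those at inhibitory doses. On days it hasn't seen, let it judge each cell, and find where the majority switches to "effect" for each batch. Divide the fresh MIC by the suspect MIC to estimate relative potency.

Allow about one doubling of uncertainty in each endpoint, which means small losses will escape you. This readout has had little validation, so confirm it against overnight growth.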